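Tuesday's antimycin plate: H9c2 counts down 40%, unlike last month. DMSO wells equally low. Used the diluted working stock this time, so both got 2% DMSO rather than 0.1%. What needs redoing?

Redo the whole plate. The 2% DMSO is the likely culprit, since it can slow or kill H9c2 cells, and solvent stress could mask any antimycin effect even after normalising.

1. Go back to the concentrated stock, or make intermediate dilutions in medium, so every treated and vehicle well gets 0.1% DMSO.
2. Keep last month's seeding density and exposure time, and include medium-only wells.
3. Add a few 2% DMSO wells to confirm the cause.

If only the 2% controls drop, you have your answer. If the medium-only wells are low too, check your seeding count and passage number, then thaw a fresh vial. Last month's data stand, but repeat anything else dosed from that working stock, and label it with the final DMSO percentage it gives.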